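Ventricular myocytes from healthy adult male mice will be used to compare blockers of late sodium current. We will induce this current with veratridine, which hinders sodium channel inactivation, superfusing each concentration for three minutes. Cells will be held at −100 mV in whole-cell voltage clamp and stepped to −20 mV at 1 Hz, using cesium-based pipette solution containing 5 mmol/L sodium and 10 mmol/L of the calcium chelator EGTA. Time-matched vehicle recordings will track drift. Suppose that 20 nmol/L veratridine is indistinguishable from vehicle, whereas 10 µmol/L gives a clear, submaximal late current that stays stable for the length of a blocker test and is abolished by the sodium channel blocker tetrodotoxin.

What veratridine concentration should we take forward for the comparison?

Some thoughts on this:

A blocker comparison needs a current large enough for partial inhibition to be measured. Since 20 nmol/L is indistinguishable from vehicle, it offers nothing to inhibit, whereas 10 µmol/L gives a clear signal whose abolition by tetrodotoxin identifies it as sodium channel current.

My first concern at the higher concentration is sodium loading. If I allow 200 pA for 300 ms each second, that is 60 pC per step, or about 0.6 femtomoles. In a 25 pL cell, it adds roughly 1.5 mmol/L per minute. The pipette exchanges sodium over a few minutes and pulls it back towards 5 mmol/L, so I would expect a plateau a few millimolar higher. Even a doubling would barely alter inward flux at −20 mV with ordinary external sodium, and the stable current suggests that any accumulation is harmless.

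In an intact myocyte, that sodium could cause calcium overload through sodium-calcium exchange. Here, even exchanging all of it at three sodium ions per calcium would bring in only about 0.5 mmol/L of calcium per minute, against 10 mmol/L of continually replenished EGTA. Holding at −100 mV also strongly favours calcium extrusion, and the clamp prevents spontaneous action potentials. I see little danger of contracture spoiling the recordings.

Could veratridine overwhelm the blockers, or drift imitate them? The response is submaximal, so the drug is not in saturating excess. Potencies will describe veratridine-modified channels, but that comes with the chosen model at any dose, and every blocker faces the same conditions. Three minutes at 1 Hz supplies 180 pulses for use-dependent binding to develop, the current holds steady for a whole test, and the time-matched vehicle recordings will reveal any remaining rundown.

I would take 10 µmol/L veratridine forward and run the comparison as planned. Given a response that is measurable, stable and sensitive to tetrodotoxin under these very recording conditions, I am confident in that choice.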